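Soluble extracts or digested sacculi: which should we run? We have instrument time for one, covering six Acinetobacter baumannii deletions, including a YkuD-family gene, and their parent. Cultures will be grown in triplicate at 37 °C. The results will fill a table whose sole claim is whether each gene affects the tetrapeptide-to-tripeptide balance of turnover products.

Best answer: You would be measuring a pool that sits downstream of several activities, and such pools reveal a change more readily than its origin. Anhydromuropeptides take their stems from the wall, so a missing periplasmic transpeptidase can tilt them toward tetrapeptide much as a missing cytoplasmic carboxypeptidase does.

This becomes an error only when someone uses the tilt to assign a reaction or compartment. Your table assigns neither. A gene acting at either place really does affect the balance, so its entry would be correct.

Run the soluble extracts, since they contain the molecules your claim concerns. Harvest at matched density, wash and boil the cells, and quantify anhydro-tetrapeptide and anhydro-tripeptide by LC-MS. Compare each mutant with the parent, and report reproducible shifts in the wording you have already chosen.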